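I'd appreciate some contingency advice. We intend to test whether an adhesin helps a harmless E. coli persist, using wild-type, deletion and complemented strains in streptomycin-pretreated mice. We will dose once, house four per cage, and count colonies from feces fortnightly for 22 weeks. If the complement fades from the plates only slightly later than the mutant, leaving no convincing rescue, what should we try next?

First ask what else must happen before your method can see a success. A measurement with a condition of its own records failures of that condition as absences. In saturation-transfer NMR, for instance, a sugar's key contact with a protein can give no signal because its line broadens, probably through binding and release.

Your method sees colonists only if enough emerge in the sampled pellet. It could therefore understate rescue and make a regional defect look like total loss, sending you off to reclone needlessly.

Before changing the construct, examine the animals you already have. Strains absent from fecal cultures for 7 to 12 weeks can still be recovered internally, and a poorly shed complement can be present at wild-type levels. This is unexplained and rests on one strain background, so your outcome is open. Hold every cage to week 22 and take final pellets. Then plate weighed contents from the proximal small intestine, ileum, cecum and colon individually, avoiding carryover. Compare loads and the fraction of positive mice in each segment, and report internal rescue separately from rescue of shedding.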